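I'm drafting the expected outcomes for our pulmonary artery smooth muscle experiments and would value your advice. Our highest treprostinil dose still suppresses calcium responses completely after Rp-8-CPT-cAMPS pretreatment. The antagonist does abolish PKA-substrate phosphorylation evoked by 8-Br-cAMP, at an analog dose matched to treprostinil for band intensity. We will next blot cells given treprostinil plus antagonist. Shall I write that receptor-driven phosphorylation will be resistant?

Write that it should be partly inhibited. Resistance belongs to the response you measured: calcium control may run on a small, saturated share of PKA, leaving the cell-wide phosphorylation total free to fall.

Measure both responses across the same treprostinil concentrations, with and without antagonist. For the blot, report 1 − (evoked increase with antagonist)/(evoked increase without antagonist). For calcium, fit the midpoint and plateau, anticipating a shift of a few fold with the maximum preserved. Support for that magnitude is limited, so treat it as provisional until your curves are in.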